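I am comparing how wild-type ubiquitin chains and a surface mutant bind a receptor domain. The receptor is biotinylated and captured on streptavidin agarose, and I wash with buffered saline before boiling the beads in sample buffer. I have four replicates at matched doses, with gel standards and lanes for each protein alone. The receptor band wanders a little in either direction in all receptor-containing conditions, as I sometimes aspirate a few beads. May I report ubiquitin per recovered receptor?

A quick comparison of raw ubiquitin bands would count your lost beads as weaker binding. Dividing by recovered bait corrects that. It becomes misleading when binding itself changes bait retention, as can happen with a His tag in imidazole washes. Your receptor is anchored through biotin, which holds in saline with or without a partner, and its variation follows no condition.

Go ahead as usual. Convert to pmol, subtract the ubiquitin recovered without receptor, and divide by that lane's receptor. Then express mutant relative to wild type within each replicate.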